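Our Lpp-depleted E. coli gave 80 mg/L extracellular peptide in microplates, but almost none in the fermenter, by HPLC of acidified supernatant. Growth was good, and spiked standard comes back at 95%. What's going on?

My best bet is that your assay is missing released peptide. Strongly Lpp-depleted cells shed outer membrane vesicles, which probably enclose it and resist acid, perhaps stabilized by the fermenter medium's magnesium and calcium. A free spike can't test that.

Heat unacidified, unfiltered supernatant in SDS sample buffer and run a Tricine gel beside peptide standards and a preinduction sample. A clear product band means failed recovery, so quantify by densitometry until HPLC matches it on fermenter samples.

No band suggests retention in cells (incomplete depletion or magnesium-stabilized membranes), poor expression (glucose repression, too little inducer or plasmid loss) or proteolysis. Analyze fermenter and microplate pellets side by side, and incubate standard in unacidified fermenter broth for two hours at process temperature.

If the fermenter pellet holds peptide, check Lpp by blot, then strengthen depletion or trim magnesium. Osmotic shock is your fallback for recovery. If the standard disappears, harvest earlier, produce at 25 °C or use a protease-deficient host. If the pellet is empty and the standard survives, compare selective and nonselective plate counts, keep glucose limiting and raise the inducer.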